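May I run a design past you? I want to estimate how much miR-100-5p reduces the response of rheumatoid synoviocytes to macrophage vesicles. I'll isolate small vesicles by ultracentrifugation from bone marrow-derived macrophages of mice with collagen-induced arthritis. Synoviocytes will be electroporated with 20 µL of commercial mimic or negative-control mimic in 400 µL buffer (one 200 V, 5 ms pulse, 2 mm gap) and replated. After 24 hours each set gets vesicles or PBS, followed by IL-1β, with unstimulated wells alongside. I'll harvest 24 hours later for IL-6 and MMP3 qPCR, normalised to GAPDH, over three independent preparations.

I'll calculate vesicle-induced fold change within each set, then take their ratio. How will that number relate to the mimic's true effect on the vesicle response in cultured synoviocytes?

We can write the number as vesicles over PBS with mimic, divided by vesicles over PBS with control RNA, all under IL-1β. Anything that multiplies both wells of a set equally cancels, including a general lowering of IL-6 by the mimic.

Could electroporation itself mask the response? Putting 200 V across 2 mm gives 1 kV/cm, enough to lose some cells. But both sets get the same pulse and synthetic RNA, membranes reseal within minutes, and much of the acute stress subsides during our 24-hour recovery. To defeat the comparison, lingering stress would have to leave the survivors unresponsive or almost maximally activated. IL-1β commonly induces these genes by roughly tens to hundreds of times, so that is unlikely, and comparison with our unstimulated wells would expose it.

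Might the mimic run out? If the stock is a typical 20 µM, we have roughly 1 µM in the cuvette, an ample electroporation dose. Loaded mimic generally acts for several days, while we harvest at 48 hours, after perhaps one division. It should cover the whole vesicle exposure and greatly exceed any miR-100-5p that the vesicles deliver.

Finally, IL-1β could leave little room for a further rise. However, saturating its receptor doesn't necessarily cap transcript levels, since vesicles can act through other pathways. Nothing given suggests a ceiling, and a clear vesicle effect in the control set would show that we have a response to measure.

The ratio should therefore be a fair estimate of the mimic's effect on the vesicle fold response at this dose and time, without a large built-in bias. If vesicles give fourfold induction with control RNA and twofold with mimic, we get 0.5, meaning that the fold response is halved. We should calculate it separately for each gene and preparation, then average on the log scale.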